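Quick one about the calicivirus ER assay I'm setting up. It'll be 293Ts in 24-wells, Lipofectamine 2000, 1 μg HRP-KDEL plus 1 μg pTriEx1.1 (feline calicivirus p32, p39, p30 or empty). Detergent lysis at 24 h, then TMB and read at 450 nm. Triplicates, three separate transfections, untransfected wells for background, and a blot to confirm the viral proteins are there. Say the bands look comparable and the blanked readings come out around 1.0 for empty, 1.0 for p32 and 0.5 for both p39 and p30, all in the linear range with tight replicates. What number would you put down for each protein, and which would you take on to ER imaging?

I first wonder whether making any second protein would lower HRP output, since empty vector competes less for the expression machinery. That burden would have to halve the signal to explain these readings. But p32, from the same backbone and at an apparently comparable level, leaves it at 1.0. Generic competition therefore looks small, and I wouldn't use it to explain away p39 and p30.

Next I ask what lysate activity measures, which is the active HRP remaining in the well. It could fall through impaired folding, escape from the ER into the medium, reduced synthesis or loss of transfected cells. Cell loss alone would need to remove about half the expressing cells within 24 hours, which comparable viral bands make less likely and a look at the monolayers would help check. The other routes remain open, so I wouldn't translate half the activity into half the ER being damaged. They affect the mechanism without changing which proteins deserve a closer look, and assaying saved medium would test for escape.

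I'd normalise to empty vector within each transfection and put down 100% for p32, 50% for p39 and 50% for p30, labelled as relative cell-associated HRP-KDEL activity. That means no reduction for p32 and a twofold reduction for each of the others. I'd take both p39 and p30 on to ER imaging, with p32 and empty vector as negative comparators.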